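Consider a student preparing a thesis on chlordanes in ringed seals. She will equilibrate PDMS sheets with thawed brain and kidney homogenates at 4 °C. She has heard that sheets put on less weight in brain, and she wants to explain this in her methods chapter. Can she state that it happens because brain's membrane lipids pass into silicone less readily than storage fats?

She can offer that only as a candidate. Sheets do gain about half as much in brain as in the leaner kidney, making fat content a poor predictor, but unequal retention of water or residue could also explain it.

Absorbed lipid inflates apparent contaminant concentrations, so she should weigh each sheet before and after exposure. If triplicates and blanks show gains above weighing noise that match extractable lipid, each sheet's own gain is a sensible starting correction. Her chapter should state the difference as fact and present both explanations as possibilities.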